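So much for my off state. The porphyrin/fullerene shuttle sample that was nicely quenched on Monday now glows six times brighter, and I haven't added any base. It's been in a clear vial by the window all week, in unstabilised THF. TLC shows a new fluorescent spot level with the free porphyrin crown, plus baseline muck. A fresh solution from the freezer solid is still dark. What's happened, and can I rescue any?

You've most likely photo-oxidised it and cleaved the axle, letting the porphyrin crown escape its fullerene quencher. Both chromophores generate singlet oxygen in daylight, and unstabilised THF forms peroxides. The baseline muck is probably oxidised fullerene material.

Confirm by co-spotting with authentic crown and checking the mass spectrum. If the original quenching was strong, a little free crown could explain the brightness, so plenty may survive.

Test the sample and THF bottle for peroxides before concentrating. If positive, dilute with toluene and wash with aqueous sodium sulfite until negative. Then run a short column in dim light, keeping both rotaxane and crown. Reprotonate if necessary and recheck the quenching. Cleaved material needs rebuilding.

In future, make solutions fresh in peroxide-free, degassed solvent and wrap them in foil.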